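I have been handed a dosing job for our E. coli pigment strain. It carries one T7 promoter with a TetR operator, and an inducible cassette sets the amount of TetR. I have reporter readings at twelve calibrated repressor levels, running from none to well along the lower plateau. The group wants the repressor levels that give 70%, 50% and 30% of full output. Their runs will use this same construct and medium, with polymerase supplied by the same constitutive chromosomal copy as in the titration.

My first thought is a Hill curve with a fitted floor. Is there any reason not to trust that floor? It would mislead me if I carried it to another core or another polymerase level. Repressed T7 promoters keep a leak proportional to polymerase level divided by the core's activation constant, so the floor moves whenever that ratio does, and so does the repressor needed for half repression.

Here, though, there is one core, and the polymerase supply is the same in the measurements and in the runs. Whatever leak exists is a constant that the plateau already includes. Splitting it into background and a polymerase-dependent part would change none of my answers.

So I will fit G = floor + (top − floor)/[1 + (R/K)^n], where G is output and R is repressor level, and inspect the residuals on a log scale. For each target above the floor, I will solve R = K[(top − G)/(G − floor)]^(1/n). Then I will grow cultures at those three settings to confirm them.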